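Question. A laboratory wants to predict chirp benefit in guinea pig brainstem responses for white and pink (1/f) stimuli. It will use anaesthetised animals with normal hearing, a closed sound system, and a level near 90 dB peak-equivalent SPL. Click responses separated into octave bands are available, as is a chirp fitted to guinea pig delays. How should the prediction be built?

Model answer. The task is to forecast a whole from parts characterised under a different input schedule. That works if each part keeps its size when the schedule changes. It can fail when a part responds to several inputs, because its original size may have depended on their arriving together.

The parts here are cochlear bands. A loud click drives the base with both high and low frequencies at once, whereas a chirp delivers them in succession. Sliding the existing bands into alignment and summing them could overestimate the benefit, especially for pink.

In humans, supra-threshold chirps make basal contributions smaller, probably through this separation of on- and off-frequency drive. A pink spectrum increases the loss while leaving percentage apical gain about the same, and so produces less benefit than white, even for wave V. Guinea pigs may behave similarly, but the human sizes cannot be assumed.

The laboratory should therefore pilot real chirps alongside clicks matched in spectrum and energy. For each spectrum, it should record in quiet and in matched highpass noise at octave cutoffs spanning the animal's range, subtract successive responses, and align corresponding bands. Negative values of 100 × (chirp − click)/click would expose a loss. The prediction should use those measured band changes and be checked against the broadband recording.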